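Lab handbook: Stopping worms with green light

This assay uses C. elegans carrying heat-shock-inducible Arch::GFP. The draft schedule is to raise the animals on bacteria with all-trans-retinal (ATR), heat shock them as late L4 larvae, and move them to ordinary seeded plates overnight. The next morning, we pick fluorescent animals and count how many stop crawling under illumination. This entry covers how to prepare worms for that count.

The move to ordinary plates removes ATR before there is Arch to bind it. Free ATR appears to run short within about 6 hours, while Arch needs about 12 to become fully effective, so expect essentially no paralysis.

1. Seed recovery plates with bacteria containing 500 µM ATR, because feeding must overlap with accumulated protein.
2. Heat shock at 37°C for 30 minutes, then recover the worms on those plates at 20°C in the dark.
3. Test 12–24 hours later, when responses are strongest. Use 550 nm light at 11–16 mW/mm², calculated as power divided by illuminated area.
4. Delay any move to plain plates until 24 hours after induction. Once loaded, Arch keeps working for at least another day.
5. Include continuous-ATR and never-ATR groups, since GFP is equally bright with or without the cofactor.
6. Feed fluorescent nonresponders ATR for 3 hours and retest. Recovery points to missing cofactor.

These timings rest on limited behavioral evidence, so confirm them with your controls.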